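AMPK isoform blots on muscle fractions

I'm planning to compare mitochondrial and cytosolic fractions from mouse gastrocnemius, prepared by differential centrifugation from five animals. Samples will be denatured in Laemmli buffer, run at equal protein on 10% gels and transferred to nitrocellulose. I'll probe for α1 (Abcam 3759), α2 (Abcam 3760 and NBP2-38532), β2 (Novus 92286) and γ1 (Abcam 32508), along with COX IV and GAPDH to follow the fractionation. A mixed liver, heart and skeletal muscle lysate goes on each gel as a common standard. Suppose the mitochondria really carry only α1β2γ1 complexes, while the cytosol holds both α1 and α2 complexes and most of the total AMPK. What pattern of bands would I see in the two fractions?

Laemmli buffer dissociates the complexes, so each subunit runs at its own size. The two α isoforms nearly comigrate and are distinguished by their antibodies.

Could cytosol carried into the pellet make the mitochondria look α2-positive? At equal protein loading, a washed pellet containing a few percent cytosolic protein would give only a few percent of the cytosolic α2 signal. A comparable band would require heavy contamination, which GAPDH would reveal. Equal loading also means that intensity reflects AMPK per microgram, so the cytosol's larger total share need not make every band stronger there.

The mitochondrial lanes should show α1 at about 63 kDa, β2 at about 30 to 34 kDa and γ1 at about 37 kDa, with α2 absent or barely detectable by both antibodies. COX IV will be strong near 17 kDa, with little GAPDH. The cytosolic lanes should show both α1 and α2 near 63 kDa, β2, γ1 and strong GAPDH near 36 kDa, with little or no COX IV. The mixed standard should show every target.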